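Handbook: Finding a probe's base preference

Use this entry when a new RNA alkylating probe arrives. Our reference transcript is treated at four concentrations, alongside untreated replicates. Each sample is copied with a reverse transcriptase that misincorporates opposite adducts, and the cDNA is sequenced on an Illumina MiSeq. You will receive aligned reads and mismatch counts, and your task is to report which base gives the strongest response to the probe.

Pool mismatches by reference base and report the base whose rate rises most. Pooling can falsely implicate uridine in R9.4.1/Guppy direct RNA reads, where modified cytidine can increase errors at U. These are Illumina cDNA reads, so that nanopore bias cannot arise.

1. Calculate mismatches / (matches + mismatches) for each base, so that abundance does not decide the answer.
2. Subtract the untreated rates to remove background errors.
3. Choose the largest increase and confirm that it grows with concentration, which ties it to the probe.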